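When does an experiment really begin? For cereal breeders, it can be weeks before sampling. The faint glow of chlorophyll in frozen and thawed leaves ranks varieties for hardiness better if the plants have already endured repeated frosts, possibly because frost conditions their membranes.

For algal geneticists, it begins on the growth plate. Diatoms raised with a dash of bacterial broth give roughly twice as many colonies after DNA transfer, cell for cell, perhaps because the nutrients change their physiology. In both fields, preparation leaves a mark that a uniform assay doesn't remove.

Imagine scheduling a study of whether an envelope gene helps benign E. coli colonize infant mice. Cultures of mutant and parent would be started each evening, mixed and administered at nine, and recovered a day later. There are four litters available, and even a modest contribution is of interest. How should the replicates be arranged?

This experiment begins the evening before, with the flask standing in for the winter field or growth plate. Four repeats would all test stationary cells, and might give a very precise underestimate.

That is because envelope mutants can look healthy once growth stops, and overnight inocula can then mask a large colonization defect. The evidence is limited, but the schedule should allow for it. Split every litter between stationary and exponential inocula. Start the latter early enough for both strains to reach exponential growth by dosing, allowing for any mutant lag. Match live doses, correct each output ratio by its plated input, and compare the groups on a log scale before declaring the contribution small.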